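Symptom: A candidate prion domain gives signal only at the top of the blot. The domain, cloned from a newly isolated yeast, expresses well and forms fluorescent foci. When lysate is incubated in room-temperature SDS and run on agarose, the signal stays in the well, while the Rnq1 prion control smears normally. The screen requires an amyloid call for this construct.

Action: Repeat with two aliquots side by side, heating one in boiling water for about 7 minutes. Certain amyloids migrate only after this treatment, so an unheated lane cannot exclude them. How often this occurs is unknown.

Interpretation: Record evidence of amyloid if either aliquot yields a polymer smear. Do not reject the candidate for failing to become monomer, because boiling dissolves some amyloids incompletely. Verify that boiled Rnq1 does collapse, which rules out poor heating, and support the call with thioflavin T staining. Signal in the well alone is insufficient.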